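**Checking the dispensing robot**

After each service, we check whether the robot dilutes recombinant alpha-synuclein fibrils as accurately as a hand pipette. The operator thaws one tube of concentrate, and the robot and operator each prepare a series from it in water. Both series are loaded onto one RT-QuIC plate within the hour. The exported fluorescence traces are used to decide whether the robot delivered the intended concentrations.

These traces arise as seeds recruit monomer into fibrils that bind thioflavin T, so more seed gives an earlier rise. That relationship can shift if water dilutions are frozen and thawed, which can hasten weak ones especially. It can also shift in cerebrospinal fluid, which may speed or slow seeding. In this check, both series are made in water from the same tube and go directly onto the plate, so ordinary calibration applies.

1. Confirm that unseeded wells remained flat, because spontaneous aggregation would make late signals unreliable.
2. Mark each well's final baseline reading with the labels hidden, so that expectations cannot influence the lag.
3. Fit the manual series to lag = a − b × log10(concentration), using only its linear range, because the conversion holds only there.
4. Calculate each robot dilution as 10^((a − lag)/b). Apply no storage or diluent correction, because the series match in both respects.
5. Pass the robot if replicate estimates meet the laboratory's tolerance. Otherwise, inspect its volumes, tips and mixing, since a consistent discrepancy points to liquid handling.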